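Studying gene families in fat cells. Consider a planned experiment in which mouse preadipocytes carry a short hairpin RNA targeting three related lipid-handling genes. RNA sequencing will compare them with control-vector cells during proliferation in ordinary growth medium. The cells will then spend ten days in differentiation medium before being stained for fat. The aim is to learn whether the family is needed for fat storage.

Sequence RNA from day-ten differentiated cells, using at least three biological replicates. For each target separately, divide its normalized count by that of day-ten controls, excluding reads from the hairpin region.

Proliferating cells are an uncertain substitute. In the fungus Botrytis cinerea, two of five xylanase genes silenced in culture surpass wild-type expression in leaves. Mammalian cells need not behave alike, but comparable escape would leave supposedly silenced genes active during staining.

Unless all three targets remain suppressed, do not ascribe altered staining solely to the silenced genes or treat normal staining as evidence of dispensability.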